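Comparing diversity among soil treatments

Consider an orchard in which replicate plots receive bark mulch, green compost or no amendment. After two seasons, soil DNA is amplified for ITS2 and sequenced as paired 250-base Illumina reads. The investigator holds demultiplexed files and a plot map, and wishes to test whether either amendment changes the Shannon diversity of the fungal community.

Shannon diversity, H = −Σp ln p, depends on every taxon's proportion, p. In certain fungi, read quality collapses partway along the read, and routine DADA2 processing rejects the pairs during filtering or merging. A plot dominated by such a fungus can look evenly diverse because its main inhabitant has vanished. Rarefying cannot restore it, a higher maxEE leaves the tails that hinder merging, and fixed truncation ignores the variable length of ITS2. The essential remedy is to trim each read by quality before filtering.

1. Remove primers and read-through. Examine both quality profiles for each sample, looking for abrupt drops or widening quartiles. Rare affected taxa may give no sign.
2. Process all samples with Trimmomatic in paired-end mode using SLIDINGWINDOW:5:20. This cuts where a five-base mean first falls below Q20. Retain complete pairs.
3. Apply filterAndTrim with truncLen=0, maxN=0, maxEE=c(2,2), truncQ=2 and minLen=50. Learn errors from the output, denoise and merge.
4. Divide merged counts by raw counts, and investigate unusually low values, particularly if they cluster within a treatment.
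5. Repeat without window trimming. For each genus in each sample, compute log2(trimmed proportion / untrimmed proportion), listing newly detected genera separately. Examine counts as well, because restoring one genus depresses all other proportions.
6. Validate against cultures and a mock community of expected taxa. A mock mixed by DNA mass agrees only roughly, owing to differences in genome size and ITS copy number.

Trimmed mates must together span the amplicon plus the minimum overlap, 12 bases by default. If long amplicons disappear, trim more gently, concatenate pairs or use forward reads alone. All later software must accept variable lengths.

Calculate H from the validated table and compare treatments with plots as replicates. The collapse has no confirmed cause and its prevalence among soil fungi is unknown, so report whether trimming changes the conclusion.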